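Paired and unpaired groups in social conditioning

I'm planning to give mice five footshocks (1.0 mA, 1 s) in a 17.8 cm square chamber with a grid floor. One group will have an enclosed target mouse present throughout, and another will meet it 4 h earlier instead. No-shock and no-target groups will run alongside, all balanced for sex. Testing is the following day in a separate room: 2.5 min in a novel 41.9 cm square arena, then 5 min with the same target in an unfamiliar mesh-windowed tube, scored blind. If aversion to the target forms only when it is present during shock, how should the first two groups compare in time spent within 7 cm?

I start from what a proximity test was built for: mice that walk freely around an arena, investigate another mouse spontaneously, and can sense it through an enclosure. Time near the target only reflects willingness to approach if those properties survive conditioning.

Mobility is the one I'd question first. Five 1.0 mA shocks will produce substantial contextual fear, and if that spread to another square box, a frozen mouse would score according to wherever it stopped. But the arena has over five times the floor area and is in another room, and the tube is unfamiliar. Both groups also receive identical shocks, so generalized fear should be similar. To erase their difference, it would have to keep nearly all the mice from approaching for five minutes, whereas I'd expect some initial caution. Movement during the first 2.5 min, along with the no-shock and no-target groups, will show its size.

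I also wonder whether the target remains an effective cue after the move. Mice rely heavily on odor, which passes through mesh, and the same animal is used on both days. Memory for a brief neutral encounter can fade overnight, but an odor paired with shock is usually remembered well beyond that. Four hours, meanwhile, is far too long a gap for appreciable association with footshock, so the earlier meeting provides familiarity without making the target a warning signal.

If aversion requires the target's presence during shock, I expect the paired group to spend less time within 7 cm than the group that met it 4 h earlier. The unpaired group should resemble the shocked no-target controls, and may be close to the unshocked mice. The design supports that comparison as planned.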